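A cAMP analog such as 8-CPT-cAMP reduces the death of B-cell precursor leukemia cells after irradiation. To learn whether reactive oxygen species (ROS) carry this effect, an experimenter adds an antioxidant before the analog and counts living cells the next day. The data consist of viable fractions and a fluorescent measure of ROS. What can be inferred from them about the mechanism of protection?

A viability reading combines death from radiation with death from the compounds, and two compounds that are harmless separately can be lethal together. In these cells, N-acetylcysteine (NAC) and 8-CPT-cAMP are such a pair. Depending on the NAC dose, expect them to kill from about a third to most of an unirradiated culture, apparently independently of ROS scavenging.

Let U be viability under a treatment without radiation, and let K be the fraction of those survivors that radiation would kill. Irradiated viability is then V = U × (1 − K), which gives K = 1 − V/U.

A fall in V can therefore come from a fall in U, with no loss of protection. Testing the antioxidant alone measures the wrong U, so the combination must be tested. If it is toxic, dividing or subtracting cannot repair the inference, because cells under lethal stress need not respond normally to radiation. The procedure follows from this.

1. Compare vehicle, agonist, scavenger and both without radiation. Replace any scavenger whose combination kills clearly more than either component.
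2. Choose ascorbate, which scavenges without this killing. Apply 100 μM for one hour at 4 × 10⁵ cells/mL.
3. Add 100 μM 8-CPT-cAMP, wait 45 minutes, and irradiate. For REH cells, 10 Gy is suitable.
4. Obtain U and V for all four treatments by propidium iodide staining at 24 hours.
5. Verify that ascorbate suppresses treatment-induced ROS with CellROX Green two hours after irradiation. Include a 30-minute control with 25–50 μM hydrogen peroxide, with and without ascorbate.
6. Provided the unirradiated pair is nontoxic, compare K(vehicle) − K(agonist) with K(scavenger) − K(both).

When ROS falls, a smaller second difference supports dependence and warrants confirmation with another compatible scavenger. Similar differences argue against dependence. Death beyond that from radiation alone suggests toxicity. Any new agonist or cell type requires repeating step 1.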